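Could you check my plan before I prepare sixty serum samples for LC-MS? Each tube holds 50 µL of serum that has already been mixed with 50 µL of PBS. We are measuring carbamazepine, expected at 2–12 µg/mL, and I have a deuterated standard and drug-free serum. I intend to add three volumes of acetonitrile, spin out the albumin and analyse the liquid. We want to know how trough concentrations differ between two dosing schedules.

Your plan is sound, and you can use the tubes as they are.

PBS would be a concern if you needed a small protein to stay dissolved while albumin precipitated. That separation relies on a narrow window, around 60–65% acetonitrile with water as the diluent. Added salt makes small proteins precipitate at lower percentages and can close the window. Your analyte, however, is carbamazepine, a small drug molecule that stays dissolved in aqueous acetonitrile at these concentrations. You have no protein to preserve, so the ordinary precipitation is appropriate.

1. Prepare calibrators covering 0.5–20 µg/mL in drug-free serum, along with blanks and low, middle and high controls. Mix 50 µL of each with 50 µL of PBS to match the samples.
2. Add the deuterated standard to your acetonitrile at a fixed concentration that gives a mid-range response. Keep some plain solvent for a double blank.
3. Add 300 µL of this solution to each 100 µL sample, giving 75% acetonitrile by volume.
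4. Vortex for 30 seconds and centrifuge at 12,000 × g for 10 minutes.
5. Transfer 50 µL of supernatant into 450 µL of starting mobile phase. Dilute all extracts further if the detector saturates.
6. Inject onto a reversed-phase column, diverting the early flow to waste to keep the salts out of the source.
7. Fit the ratio of analyte area to standard area against calibrator concentration, and read the samples from that curve. The calibrators received the same dilution, so no further correction is needed.

Before running the full batch, make the usual recovery check by spiking blank serum before extraction and blank supernatant afterwards. Check carryover with a blank after the highest calibrator. Once the controls meet your acceptance limits, compare the trough concentrations between the schedules.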